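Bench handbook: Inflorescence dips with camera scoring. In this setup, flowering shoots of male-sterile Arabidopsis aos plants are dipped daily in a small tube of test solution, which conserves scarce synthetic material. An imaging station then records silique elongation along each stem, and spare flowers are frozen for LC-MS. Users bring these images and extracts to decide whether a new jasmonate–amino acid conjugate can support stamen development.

Before interpreting any negative result, show that jasmonoyl-isoleucine (JA-Ile) restores fertility by your route. This known hormone essentially fails as a spray, and immersion cannot be assumed to do better.

1. Run a pilot without the candidate. Treat at least six plants per group daily for two weeks with 0.1% Tween-20 vehicle, 440 µM methyl jasmonate (MeJA) or 500 µM JA-Ile. Keep MeJA plants apart, because it is volatile. MeJA shows that the plants can recover, but only JA-Ile shows that an active conjugate is detectable.

2. Be prepared for JA-Ile to fail. Conjugates probably have trouble reaching anthers in closed buds. That explanation is inferred and the evidence is sparse, so let your pilot decide. If MeJA also fails, troubleshoot the plants and solutions.

3. Do not accept flower extracts as proof of delivery. Whole flowers can hold the compound, its metabolites and even normal JA-Ile levels while remaining sterile.

4. Change the route or readout if needed. Raising the dose to 1 mM is no assured remedy. Application inside buds and COI1–JAZ binding with several JAZ proteins are sensible, though unvalidated for this purpose.

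5. When JA-Ile rescues reproducibly, apply the candidate identically beside all three controls, so that the comparison is fair.

6. Add aos gh3.10 jar1 plants, because plain aos can turn released jasmonic acid into JA-Ile. Confirm by LC-MS that the triple mutant makes none detectably, setting background with extraction blanks and untreated aos.

7. Report responding plants and siliques per plant. Discount stray siliques that do not recur, since they are weak evidence.

8. Read the candidate against JA-Ile. If both fail, the test is inconclusive. If only the candidate fails, it is less active or less well delivered. Rescue of aos alone suggests conversion to JA-Ile. Rescue of the triple mutant is probably independent of JA-Ile, but another metabolite could be responsible, as even MeJA can rescue it weakly.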